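When part of a model is imposed wrongly, the parts left free make up the difference, often without spoiling the fit.

People recalling where a dot appeared in a picture drift toward certain regions. An analyst who decides beforehand that there are four attracting points will get four, even if there are more. The fitted points shift to cover neighbouring regions that the model has no way to separate.

In MRI maps of brain perfusion, the standard correction allows signal from grey and white matter but none from the surrounding fluid. Since the fluid does carry some, the fit must put it somewhere, and the cortex appears better supplied with blood than it is.

**Exercise.**

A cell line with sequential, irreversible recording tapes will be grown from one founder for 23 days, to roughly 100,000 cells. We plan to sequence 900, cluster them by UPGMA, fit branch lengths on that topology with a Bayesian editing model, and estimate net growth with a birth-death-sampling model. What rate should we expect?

**Solution.** The count implies ln(100,000)/23, or 0.5 per day, but this analysis may not return it, because one stage inherits a structure that it cannot revise. Like the four points or the missing fluid term, the topology is dictated, so the dates must compensate.

The analogies don't give the direction. Limited experience with these recordings points upward, probably because misgrouped cells imply nearly unedited ancestors, which are dated close to the start. Re-dating a fixed UPGMA topology can more than double the rate, so 1 per day would be unsurprising, although it implies about ten billion cells.

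Change the plan to joint inference of topology and times, with the origin at 23 days. If that is unaffordable, multiply the UPGMA branches by 23 over the root height and keep those times. Fit the sampling fraction too, because fixing it at 900/100,000 can bias growth. Then check that the fitted rate r gives exp(23r) near 100,000.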